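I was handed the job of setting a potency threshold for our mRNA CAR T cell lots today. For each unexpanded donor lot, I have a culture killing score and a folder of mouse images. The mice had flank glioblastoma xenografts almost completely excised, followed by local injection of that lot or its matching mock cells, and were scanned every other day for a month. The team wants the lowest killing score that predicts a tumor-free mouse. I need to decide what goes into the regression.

These images come from putting many human T cells next to very little tumor. The CAR acts for roughly a week, but ordinary T cells can finish the job later, perhaps through alloreactivity or sheer numbers. With unexpanded cells, I should expect that in something like nine mice out of ten. If I regress on remission, a useless lot could pass.

I need an outcome that reflects the CAR. I'll apply one postoperative signal cutoff, subtract each mouse's baseline log signal from its readings on days 2–8, and average those changes. For each lot, I'll subtract the CAR mean from its matching mock mean. That early advantage, with its uncertainty, is what I'll relate to killing score. Remission stays secondary.

The window has only slender support, from expanded cells dosed twice. I'll check each donor's mock curves and CAR expression, then lock it before looking at potency scores. Any threshold will need confirming on new lots with an irrelevant-CAR control. I'll also suggest five-day expansion to reduce background clearance, although that changed product would need its own calibration.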